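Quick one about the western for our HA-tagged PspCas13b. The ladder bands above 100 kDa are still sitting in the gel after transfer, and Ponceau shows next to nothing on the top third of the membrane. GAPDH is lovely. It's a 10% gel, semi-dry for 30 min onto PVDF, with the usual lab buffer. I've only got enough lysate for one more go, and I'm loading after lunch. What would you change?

Switch to a wet tank transfer. PspCas13b is roughly 130 kDa, and the stranded ladder shows that proteins that size aren't leaving the gel, even though GAPDH transfers easily.

- Use a 7.5 or 8% gel, or a 4 to 15% gradient, so large proteins escape more easily. Stop before the 35 kDa region runs off, to keep GAPDH.
- Make fresh buffer with 25 mM Tris, 192 mM glycine, 10% methanol and 0.05% SDS. Less methanol and a little SDS both help big proteins move.
- Transfer overnight at 30 V in the cold room. If you need it today, use 100 V for 90 minutes with cold buffer and an ice pack.
- Use 0.45 µm PVDF, wetted in methanol and then equilibrated in buffer.

If you can't borrow a tank, use the lower percentage gel and the same buffer in the semi-dry for about 60 minutes, or choose its high molecular weight programme with the recommended buffer.

Before blocking, check that the upper ladder bands have moved across and that Ponceau stains the top third. Then cut at about 70 kDa and probe for HA and GAPDH separately.

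If you still have the first gel and it hasn't been fixed or dried, try transferring it again onto a fresh membrane, since your protein is probably still in it.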